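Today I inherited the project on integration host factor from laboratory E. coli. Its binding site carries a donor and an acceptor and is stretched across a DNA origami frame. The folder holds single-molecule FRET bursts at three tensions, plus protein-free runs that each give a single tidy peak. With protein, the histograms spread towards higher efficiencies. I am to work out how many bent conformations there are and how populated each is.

I could assign one conformation per Gaussian, but every protein run here also contains origami. That combination can produce a middle population unrelated to bending, and the blanks would never show it.

So my first measurement is the identical labelled site as a free duplex, with and without protein, under matched buffer, concentrations and burst selection. I also need a frame with its spring cut.

Suppose middle density is missing from the duplex yet persists on the frames, including the slack one, across the sites and proteins I can test. Then I will model it as background, using a Gaussian whose area I fix from well-resolved, normalised histograms. The bent fraction becomes A_bent/(A_bent + A_unbent). I will check the residuals, vary the fixed area, and report the component without calling it a conformation.

If the duplex shows it too, or it shifts systematically with tension, the area stays free. Partial bending, dye effects and fast exchange would then all need examining. I cannot tell which case applies until I have those controls.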